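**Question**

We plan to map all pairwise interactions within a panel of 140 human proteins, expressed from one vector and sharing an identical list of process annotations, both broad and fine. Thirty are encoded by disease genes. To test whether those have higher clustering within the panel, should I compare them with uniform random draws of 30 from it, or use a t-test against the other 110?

**Best answer**

Random draws from a network often raise a flag, because the labelled group may be rich in something else that affects the score. Across a whole interactome, disease genes favour particular functions, whose dense or sparse wiring then passes for a disease effect. That calls for controls swapped into the same functional composition.

For this to happen through annotated function, the groups must differ in their annotations. Yours can't, as any 30 proteins from your panel have exactly the same term counts.

Go with the uniform draws. Clustering coefficients are bounded and often pile up at zero, which suits a t-test poorly. Draw 1,000 sets of 30, calculate the same summary for each, and report the fraction at least as extreme as your disease set.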